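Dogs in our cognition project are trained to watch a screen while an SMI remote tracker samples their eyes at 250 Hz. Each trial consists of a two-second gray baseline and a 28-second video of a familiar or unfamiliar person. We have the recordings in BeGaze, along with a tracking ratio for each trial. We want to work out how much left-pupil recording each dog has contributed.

A video tracker obtains a diameter only when it can find the pupil in the camera image. A blink hides the pupil, but so can a turned head or a drooping lid. The software must label the resulting gap, and SMI's blink detection apparently sets no limit on length. A long absence can thus become one blink.

Now divide the trial duration T into measured time M, blink-labeled time B and other lost time L. The tracking ratio does not penalize B, so it behaves roughly as (M + B)/T. Pupil coverage is M/T. The difference is about B/T, which grows with every mislabeled dropout. This is how a rating of 98% can coexist with less than two-thirds coverage in one eye, and why no ratio cutoff secures a minimum.

It follows that M must be counted directly.

1. Export each eye's raw timestamps, diameters and event labels. Use the left eye's values, since its losses may differ from the right's.
2. Before smoothing or filling gaps, count the N samples with positive diameter and no blink label. Then M = N/250, and coverage is M/30.
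3. Find the longest blink. Ordinary blinks take a fraction of a second, so rejecting trials with one above 5,000 ms is lenient. Inspect coverage as well, because many small gaps also enlarge B.
4. Baseline error enters every corrected sample, so separately demand at least 200 valid baseline samples and no blink there above 500 ms.
5. Cut 100 ms from either side of blinks, complete other cleaning, and recount to get usable time.
6. Give median and minimum measured and usable seconds for retained trials, plus exclusions per rule, which may be substantial.

The evidence is limited to head-free RED250 recordings, and these thresholds are not validated for dogs. Tune them to your blink and coverage distributions. Plot coverage against the ratio, and where they diverge, view both pupil traces with blink labels. Prolonged or one-eyed gaps point to tracking loss.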